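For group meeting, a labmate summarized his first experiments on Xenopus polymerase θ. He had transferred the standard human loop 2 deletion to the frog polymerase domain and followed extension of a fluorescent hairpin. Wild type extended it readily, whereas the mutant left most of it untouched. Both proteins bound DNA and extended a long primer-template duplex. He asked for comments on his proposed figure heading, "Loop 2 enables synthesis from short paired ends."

That heading needs constructs that distinguish the loop from its boundary. The customary deletion can remove a hinge arginine that holds the primer, and this loss alone can cripple hairpin extension. A long duplex might tolerate the missing contact, so its extension fits either explanation. Normal binding does not show that the primer is correctly positioned.

He should map both endpoints onto a DNA-bound structure, looking especially for the frog equivalent of fish R2448. He should then make an interior deletion that keeps all DNA contacts, his present deletion with only that arginine restored, and an alanine substitution of the arginine in the intact domain. All should be titrated beside wild type and the present mutant over a thousandfold range to find the amounts giving equal hairpin extension.

If both new deletions are active and the substitution is impaired, the heading should credit the arginine. If they fold but stay impaired, the body probably contributes. Evidence for single-residue rescue is narrow, so he must test it in the frog enzyme.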